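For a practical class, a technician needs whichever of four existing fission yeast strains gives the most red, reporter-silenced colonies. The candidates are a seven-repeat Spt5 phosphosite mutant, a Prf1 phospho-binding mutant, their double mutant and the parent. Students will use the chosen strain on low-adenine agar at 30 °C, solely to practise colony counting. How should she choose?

Model answer. The panel combines mutations on a scaffold that is itself altered, and such a background can amplify a combined phenotype without showing anything alone. Spt5 normally has eighteen repeats. With seven, this double mutant shows strong synergy, which could be mistaken for evidence of separate pathways.

That mistake requires someone to attribute the phenotype to particular mutations. The technician only needs to rank strains as they stand, and the class will use the very strain she measures. Colonies that owe their colour partly to truncation are just as good for counting.

Native repeat number matters for assigning pathways, but this choice needs no new alleles. She should plate a few independent cultures of each candidate under class conditions, count a few hundred colonies per culture, and take the strain with the highest red fraction, which will probably be the double mutant.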